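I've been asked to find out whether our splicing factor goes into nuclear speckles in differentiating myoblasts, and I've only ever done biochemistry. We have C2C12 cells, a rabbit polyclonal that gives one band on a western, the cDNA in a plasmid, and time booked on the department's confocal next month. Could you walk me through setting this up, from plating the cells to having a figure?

I would stain the endogenous protein alongside a speckle marker, comparing myoblasts with cells differentiated for one, three and five days. Order a mouse SC35 antibody (which mainly recognises SRRM2), cross-adsorbed anti-rabbit 647 and anti-mouse 568 secondaries, and siRNA against your factor. One western band is encouraging, but you need to see the staining disappear after knockdown, so pilot that now. Start tagging your cDNA with GFP too, in case the pilot shows no speckles.

Grow the C2C12 in DMEM with 10 to 20% fetal bovine serum, keeping stocks below 70% confluence. Seed about 25,000 cells per well on gelatin-coated number 1.5 coverslips in 24-well plates. Fix some while subconfluent, and switch the rest to 2% horse serum near confluence, feeding daily. Myotubes peel easily, so pipette down the wall.

Fix in 4% formaldehyde for 10 minutes, permeabilise in 0.2% Triton for 10, and block in 3% BSA for an hour, all in PBS. Incubate with both primaries overnight at 4°C, trying yours at 1:100, 1:300 and 1:1,000. Wash three times for five minutes, add secondaries at 1:500 with DAPI for an hour in the dark, wash again and mount in antifade. Never let the cells dry. Include no-primary and single-primary controls, and stain a spare coverslip for myosin heavy chain to confirm differentiation.

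Ask the facility to help with your first session. Use the 63x oil objective, a pinhole of one Airy unit, roughly 80 nm pixels and sequential channels, with identical, unsaturated settings throughout. Expect a few dozen irregular speckles per nucleus.

In Fiji, threshold the SC35 channel and divide your factor's intensity inside speckles by that in the remaining nucleoplasm, excluding nucleoli. Measure about 50 nuclei per time point in three independent differentiations. Show greyscale channels, a green and magenta merge, a scale bar and the ratios by experiment.

Specific speckle staining needs no further control. Before reporting absence, though, stain cells expressing the GFP fusion identically, because an antibody can work in the nucleoplasm yet miss its target inside nuclear bodies, even when the marker stains well. How often is unknown. If your antibody tracks the GFP in speckles, report no detectable enrichment. If it misses it, or the fusion never enters, the result is undetermined.

If the antibody fails, try cold methanol fixation and repeat that check, then fall back on the fusion and image only dim cells, since overexpression distorts speckles. That shows only where the tagged protein can go.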